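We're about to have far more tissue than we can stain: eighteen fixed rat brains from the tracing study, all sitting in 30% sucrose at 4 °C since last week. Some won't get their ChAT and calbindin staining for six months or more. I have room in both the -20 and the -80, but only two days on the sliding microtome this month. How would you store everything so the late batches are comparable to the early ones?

I'd cut all eighteen during your two days and store the sections in cryoprotectant at -20 °C. ChAT and calbindin generally keep well that way for much longer than six months.

1. Prepare labeled tubes or plates beforehand, with 30% ethylene glycol and 25% glycerol in 0.05 M phosphate buffer.
2. Cut frozen sections at 40 µm into six series. Nine brains a day is ambitious, so block down to the regions you need, including injection sites.
3. Keep the sections submerged, tightly sealed and dark, in a freezer without automatic defrost.
4. Before staining, wash thoroughly in PBS, about six times for ten minutes, to remove the cryoprotectant.
5. Balance experimental groups across staining batches, reserve one lot of each antibody, and include sections from the same reference brain in every run. Put even the first batch through cryoprotectant.

If you can't finish cutting, freeze the remaining brains, once sunk, in isopentane at about -40 °C and store them airtight at -80 °C. Spread those across groups, and mount them later without thawing. Avoid months in sucrose at 4 °C, which risks microbial growth, and add 0.02% sodium azide while they wait.

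If your tracer is fluorescent, image one series right away, since it may keep less well than the antigens.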